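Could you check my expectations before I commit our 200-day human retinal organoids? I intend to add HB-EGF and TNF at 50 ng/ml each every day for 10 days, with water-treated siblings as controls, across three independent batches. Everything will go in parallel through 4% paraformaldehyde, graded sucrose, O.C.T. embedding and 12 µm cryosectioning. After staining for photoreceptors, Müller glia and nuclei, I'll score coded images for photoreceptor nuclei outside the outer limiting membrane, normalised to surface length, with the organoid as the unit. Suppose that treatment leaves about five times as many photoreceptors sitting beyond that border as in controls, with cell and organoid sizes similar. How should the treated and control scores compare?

Treated organoids should score about five times higher than controls in displaced photoreceptor nuclei per unit surface length, with some scatter between organoids and batches.

Similar cell sizes mean that a displaced nucleus is about equally likely to appear in a 12 µm section in either group, and similar organoid sizes keep the sampling geometry comparable. Dividing by surface length therefore preserves the underlying ratio.

Fixation, freezing and cutting can damage a tissue edge, but they are unlikely to create or hide a difference this large. The tissue is crosslinked before freezing and cryoprotected with sucrose, and sectioning damage tends to produce recognisable tears and folds rather than move individual nuclei through an intact border. Both groups are also processed together, so any small shared background would just pull the ratio slightly below five. Coded scoring protects against reading the border differently in treated samples.

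Your design is sound to run as planned. Average sections within each organoid, account for batch in the comparison, and expect a clear increase with HB-EGF and TNF.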